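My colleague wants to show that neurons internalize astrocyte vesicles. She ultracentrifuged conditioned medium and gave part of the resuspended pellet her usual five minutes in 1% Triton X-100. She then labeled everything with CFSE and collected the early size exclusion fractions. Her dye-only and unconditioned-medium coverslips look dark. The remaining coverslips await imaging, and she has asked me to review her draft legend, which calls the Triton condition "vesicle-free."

Remove "vesicle-free" until she has inspected the treated fractions. She should measure particle numbers and fluorescence alongside the untreated fractions, then look for membranes by electron microscopy. Persisting bilayers mean lysis was incomplete, whereas fluorescent material lacking bilayers points toward aggregates. Either could produce convincing puncta, leaving her Triton coverslips nearly as bright as the others. Her dark controls cannot exclude this, because neither contains astrocyte material. The direct evidence comes from one tumor vesicle source, so her preparation may differ. Persistent brightness would leave vesicle uptake unproven without disproving it.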